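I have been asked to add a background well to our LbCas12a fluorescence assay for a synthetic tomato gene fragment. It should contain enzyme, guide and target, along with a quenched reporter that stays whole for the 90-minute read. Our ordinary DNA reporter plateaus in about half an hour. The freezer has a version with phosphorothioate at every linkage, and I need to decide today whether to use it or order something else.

These curves arise because target-bound Cas12a cuts nearby single strands, separating dye from quencher. It also cuts fully phosphorothioate or 2′-O-methyl strands, only more slowly, so the freezer reporter would brighten and I would subtract real signal as background. I will order locked nucleic acid (LNA) at every position, since partial LNA only slows or redirects cutting. Results are mixed between labs, so I will first run it with and without target beyond 90 minutes. I want overlapping traces and no shorter products on a denaturing gel.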